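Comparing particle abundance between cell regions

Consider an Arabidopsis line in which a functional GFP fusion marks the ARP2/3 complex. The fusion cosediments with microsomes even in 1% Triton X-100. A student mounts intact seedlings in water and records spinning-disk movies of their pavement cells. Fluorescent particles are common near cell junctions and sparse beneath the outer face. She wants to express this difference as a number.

Count particles using one detection threshold, divide by the cortical area sampled, and compare regions within each seedling, using untagged plants to set background. Sparse ARP2/3 signal warrants suspicion of extraction after aldehyde fixation and detergent treatment, which can remove even a complex that resists Triton in microsomes. Such staining calls for MBS crosslinking before and during fixation so that dilute Triton is tolerated. These seedlings, however, are alive and mounted in water. Nothing has permeabilized them, so no crosslinker is needed and the ordinary density comparison is appropriate.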